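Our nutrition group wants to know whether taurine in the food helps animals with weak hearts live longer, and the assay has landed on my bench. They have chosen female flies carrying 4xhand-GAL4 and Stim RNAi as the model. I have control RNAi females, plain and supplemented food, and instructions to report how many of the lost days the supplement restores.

What would an extra week of life mean here? Stim knockdown with this driver damages wings as well, probably through hand expression in the wing hearts. If ragged wings trap flies, a slightly drier batch of food could pass for a heart treatment. Normal-winged controls would never reveal that.

I will therefore take both wings off all females on their eclosion day, across both genotypes and both diets, after recording damage and without discarding the damaged ones. CO₂ exposure must match. Each combination gets at least three independent cohorts of about 30, housed up to ten per vial at 25 °C, with deaths scored and food changed every three days.

Within each diet, the deficit is the wingless control median minus the wingless knockdown median. Days restored are the plain-food deficit minus the taurine deficit. Any benefit should also appear with tinC-GAL4, which does not harm wings.

In males, wings inflate the deficit around 2.5-fold. I cannot assume that size for females, so I will carry winged groups too and compare the two deficits myself.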